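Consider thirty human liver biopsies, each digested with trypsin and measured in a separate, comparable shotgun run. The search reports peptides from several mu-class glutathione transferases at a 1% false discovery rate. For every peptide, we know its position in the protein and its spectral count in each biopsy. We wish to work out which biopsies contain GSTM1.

Write each peptide's count as target contribution + relatives' contribution + background. Discarding shared peptides removes the second term. The third can remain, possibly through carryover or misassignment. Thus two unique peptides need not imply presence, and absence need not give zero.

Intact protein supplies peptides along its length, whereas background supplies scattered, weak ones. Both breadth and strength therefore carry information.

For breadth, let R be the number of mature-protein residues covered by exclusive peptides in any biopsy, and r the number in one biopsy. Coverage is 100 × r/R. For strength, average the counts of the same non-overlapping exclusive peptides spanning that region.

Plot the two and cut at the gap, if one exists. High values on both imply presence, patchy traces imply probable absence, and other cases remain unresolved. Poor loading lowers both, so check that a ubiquitous relative holds steady. Error rates are unknown, so genotype representative biopsies.

In mixed tandem mass tag batches, negative channels acquire signal for most peptides, and breadth stops discriminating. Use intensity against same-batch known negatives, with independent confirmation.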